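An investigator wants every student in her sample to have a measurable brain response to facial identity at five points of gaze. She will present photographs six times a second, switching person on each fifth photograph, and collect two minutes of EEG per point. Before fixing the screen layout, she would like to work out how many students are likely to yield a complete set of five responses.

One would ordinarily fit the whole face close to the fovea and expect success everywhere. That overlooks the loss of identity signal, possibly because fine detail is hard to extract in one glance.

Start with the timing. Anything common to all photographs drives 6 Hz and its multiples, so those peaks cannot demonstrate discrimination. Identity changes drive 6/5 = 1.2 Hz and its remaining harmonics, whose summed occipitotemporal amplitude we call A. Background EEG spreads across frequencies, so about 20 flanking bins, without the adjacent and two most extreme ones, estimate its mean m and standard deviation s. A response counts when (A − m)/s > 1.64.

Reducing the face lowers A but leaves the background, so the pass probability p falls. Five independent tests would all succeed with probability p^5. At 3°, p is roughly 0.6, giving 8%. From 6.7° upward, p plateaus around 0.85 to 0.9, giving about 45 to 60%. These estimates are conservative because strong responders tend to pass repeatedly. Realistic expectations are one seventh and two thirds.

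She should therefore use at least 6.7° and check p in her own sample. Were she limited to one point, just below the nasion would be a defensible but unproven choice.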